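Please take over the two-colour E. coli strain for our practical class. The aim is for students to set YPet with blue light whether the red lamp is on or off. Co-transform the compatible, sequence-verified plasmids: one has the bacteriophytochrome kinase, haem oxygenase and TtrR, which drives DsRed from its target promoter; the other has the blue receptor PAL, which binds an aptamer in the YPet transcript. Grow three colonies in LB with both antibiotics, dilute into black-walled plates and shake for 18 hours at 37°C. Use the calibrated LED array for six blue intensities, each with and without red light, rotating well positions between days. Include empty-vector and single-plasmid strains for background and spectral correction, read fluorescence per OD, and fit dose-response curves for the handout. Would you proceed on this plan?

What the class needs is a YPet response to blue light that holds under either red condition, so I have looked for ways the red system could alter or imitate that response.

The obvious crosstalk is that bacteriophytochromes also absorb blue light through their bilin's Soret band. Blue light may therefore shift kinase activity and DsRed expression. That would matter if students had to set both colours independently, but TtrR drives DsRed, while YPet is controlled by PAL binding its transcript. In the other direction, PAL's flavin has essentially no red absorption, so the red lamp should not switch it.

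The plate reader could still mistake DsRed for YPet, since DsRed can have a green-emitting component and their spectra overlap. That could create an apparent light response even if PAL did nothing. However, the strain carrying only the red plasmid shows exactly that signal and supplies the correction, while the empty vector covers fluorescence from LB and cells. DsRed absorption might slightly bias OD, but cell scattering should dominate at ordinary expression levels.

Making DsRed could also draw resources away from YPet, and either lamp could affect growth. Your six blue intensities with and without red test this directly, with the PAL-only strain helping to separate burden from a lamp effect. Haem oxygenase supplies the biliverdin, PAL uses the cell's own flavin, and shaking for 18 hours should allow adequate fluorophore maturation. Black walls, calibrated LEDs and rotated positions address stray light and uneven exposure. The dose-response fit works whether PAL binding lowers or raises YPet in this construct.

I would proceed as planned. I am fairly confident that none of these risks defeats the stated aim. The likeliest crosstalk affects DsRed, which students do not need to hold constant, and any remaining effect of red light on YPet should be visible in the paired curves before the handout is written.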